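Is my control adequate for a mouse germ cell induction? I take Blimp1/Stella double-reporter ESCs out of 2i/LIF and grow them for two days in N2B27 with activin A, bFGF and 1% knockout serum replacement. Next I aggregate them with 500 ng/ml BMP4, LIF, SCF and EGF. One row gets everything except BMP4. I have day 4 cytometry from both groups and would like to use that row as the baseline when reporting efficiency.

Yes, that row is a suitable negative control.

The time to worry is when cells have been preinduced with both BMP4 and a WNT agonist such as CHIR99021. Certain lines treated that way may do best with no BMP4 in the aggregates, so the supposed blank can be full of the cells you want. Your two-day step uses activin A and bFGF. It makes epiblast-like cells that are competent to respond to BMP4 but have yet to be given any. Keep your 500 ng/ml.

Select live singlets, draw the reporter quadrants using the row without BMP4, and apply them unchanged to the treated wells. Reporter-free cells will show you the autofluorescence. Avoid using your naive ESCs as the sole negative, since they can express Stella.

Report the double-positive percentage for both groups, and multiply the positive fraction by live cells per aggregate to give the number produced. Repeat from independent cultures, and confirm that the sorted population expresses Prdm14, Tfap2c and Nanos3. You should see very few double positives in the control row.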